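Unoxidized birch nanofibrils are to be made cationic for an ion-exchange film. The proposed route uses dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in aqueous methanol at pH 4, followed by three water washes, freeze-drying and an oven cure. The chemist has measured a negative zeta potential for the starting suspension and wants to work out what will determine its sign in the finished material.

Begin with the charge balance. Each retained silane carries one positive charge, so in moles per gram:

Net charge = dose × fraction retained − native negative charge.

Zeta potential generally follows the sign of this balance. Since washing precedes heating, the oven cannot raise the fraction retained. That fraction probably depends on how much silane condenses in the liquid. At pH 4 condensation is slow and retention can be practically zero, leaving the fibrils negative even at a high dose.

The variable to change is therefore pH. Hydrolyze about 60 mmol of silane per gram of cellulose in water at pH 8 for two hours. Add the fibrils in methanol to reach roughly 2:1 water/methanol, restore pH 8, and stir unheated for 24 hours. Wash, freeze-dry, and cure at 110–150 °C for one to three hours.

Faster condensation also brings aggregates, which electron microscopy will reveal. Support comes from just one fibril type, so confirm that the birch product still reads positive after an ethanol wash.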